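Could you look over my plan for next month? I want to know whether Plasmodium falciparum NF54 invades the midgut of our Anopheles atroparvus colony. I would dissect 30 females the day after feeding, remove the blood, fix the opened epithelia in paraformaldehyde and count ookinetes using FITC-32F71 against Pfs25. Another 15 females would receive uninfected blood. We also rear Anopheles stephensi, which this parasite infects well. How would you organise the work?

Normally you would compare infected with uninfected sheets, but both can be blank despite heavy invasion. Antibody 32F71 fails to show ookinetes in paraformaldehyde-fixed sheets, which could make your colony seem resistant.

Feed your A. stephensi too. Process some at 24–32 hours by your exact protocol, beside uninfected guts, and count oocysts in the remainder on day 10. Intraepithelial ookinetes with clean controls validate the stain. Empty sheets followed by many oocysts show that it failed. If both are empty, feed again.

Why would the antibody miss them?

That is unresolved. Paraformaldehyde might change the folding-dependent epitope, the antibody might not reach parasites in the tissue, or autofluorescence might mask a faint signal. The evidence covers just one protocol with strain 3D7A, so check it with NF54.

For now, collect A. atroparvus at several times from 24 to 48 hours. Cut entire guts into 2 µm sections, stain with Giemsa and inspect every section at 400× and 1000×. Count each ookinete once, distinguishing those inside the epithelium from those outside, and base your answer on those counts.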